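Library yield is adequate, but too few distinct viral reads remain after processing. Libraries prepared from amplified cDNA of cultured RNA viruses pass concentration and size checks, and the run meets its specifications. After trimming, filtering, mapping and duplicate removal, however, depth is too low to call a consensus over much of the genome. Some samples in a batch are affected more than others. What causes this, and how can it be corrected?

The likeliest cause is low complexity: too little viral template was amplified into many copies, which still pass library checks. Compare read counts at each processing step in good and poor samples.

- Losses at duplicate removal indicate scarce template. Check input by RT-qPCR, use more RNA, pool independent reactions and minimize PCR cycles. Deeper sequencing won't help.
- Losses at mapping suggest host RNA or a distant reference. Assemble the unmapped reads, then either add nuclease treatment before extraction or remap to your own contigs. If host rRNA dominates, as it can in avian reovirus preps even after resin cleanup and targeted single-primer amplification, deplete it before reverse transcription.
- Losses at trimming suggest primer artifacts or short inserts, so reduce primer and tighten the bead cleanup.

If you use targeted amplicons, skip duplicate removal, because independent reads share coordinates. Otherwise, remake poor samples from RNA, using tiled PCR for the weakest.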